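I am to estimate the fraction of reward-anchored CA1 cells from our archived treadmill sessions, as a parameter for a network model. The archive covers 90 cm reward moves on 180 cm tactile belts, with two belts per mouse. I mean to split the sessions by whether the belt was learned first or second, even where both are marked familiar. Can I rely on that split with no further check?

For keeping a second-belt bias out of my first-belt estimate, yes. The split has a solid basis, too. In one belt preparation, if not more widely, reward-following and stationary fields are about balanced on the first belt, whereas on the second about half of retained fields follow and few stay. Equal training leaves that intact.

The split does not entitle me to assume those proportions here. Both the baseline and the change depend on the lab, so I have to measure ours. I will recover order and lap counts from the training logs, then bin shifts as 0–15 cm for space, 16–74 cm for intermediate and 75–90 cm for goal. Each mouse gets three fractions per belt and a count of cells without a field in one block or both.

Next I will compare first belts with second belts that had similar training. If the same fabric always came second, I cannot disentangle order from cues, and second belts carry more total practice regardless. The modellers will get two estimates, each labelled with its training history.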